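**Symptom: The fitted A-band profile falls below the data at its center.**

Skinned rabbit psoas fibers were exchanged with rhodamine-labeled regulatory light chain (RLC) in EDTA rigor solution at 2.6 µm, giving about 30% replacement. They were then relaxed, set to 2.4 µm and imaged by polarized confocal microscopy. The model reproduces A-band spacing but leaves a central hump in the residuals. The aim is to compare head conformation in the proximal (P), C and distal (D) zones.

**Likely cause:** The exchange took place in rigor at 2.6 µm, when much of the P-zone lay outside filament overlap. RLC tends to incorporate best there, just as troponin C favors the I-band. Easier access appears to outweigh any loosening of RLC on strained, attached heads. Shortening the fiber afterward leaves the label where it bound.

**Remedy:**

1. Calculate the overlap boundary from the length during exchange. Half the sarcomere length minus a thin-filament length of 1.1 µm puts it about 0.2 µm from the M-line. Using the imaging length would underestimate the exposed region.

2. Measure the point spread function (PSF) with beads. A width near 470 nm merges the two P-zones, so a dark bare zone may not appear.

3. Refit total intensity with independent P-, C- and D-zone label densities, ρ, convolved with the PSF. Include nonspecific binding, initially 10%. Keep a uniform model for comparison, because blur dims the tips by itself.

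4. Judge conformation from orientation, since the hump may only reflect extra probe. Convert the four parallel and perpendicular excitation and emission combinations into P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the angle between probe and filament.

5. Obtain zonal values by fitting observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], with ⊗ denoting convolution. Brighter zones contribute more to their neighbors' readings.

**Verification:** Run the orientation fit with both uniform and fitted densities. Expect little change in P2, but verify it. Check that averaged P2 agrees with whole-fiber values and that a relaxed troponin C control has flat P2.

**Limits:** Reports from different laboratories disagree, so measure the enrichment in your own fibers. Exchange at a longer length should broaden the bright center if access is responsible, though that prediction is untested. Do not assume the same pattern after relaxed exchange, near-complete replacement or genetic labeling.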